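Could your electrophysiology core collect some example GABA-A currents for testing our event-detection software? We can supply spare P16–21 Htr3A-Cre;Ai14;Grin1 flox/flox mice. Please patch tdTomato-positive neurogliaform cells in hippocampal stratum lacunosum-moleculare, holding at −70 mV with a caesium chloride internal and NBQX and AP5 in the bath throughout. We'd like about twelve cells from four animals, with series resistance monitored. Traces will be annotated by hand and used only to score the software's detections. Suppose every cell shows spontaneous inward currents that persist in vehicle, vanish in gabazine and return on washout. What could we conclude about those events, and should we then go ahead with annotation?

With a caesium chloride internal, chloride reverses near 0 mV, so GABA-A currents at −70 mV should be inward, as described. NBQX and AP5 remove the main competing source of fast inward events. Persistence in vehicle argues against a solvent or perfusion effect, and recovery on washout rules out rundown or a lost recording as the reason for their disappearance in gabazine. Together these make a strong identification.

The mice deserve a moment's thought, because they are not interchangeable with wild type. Deleting Grin1 in the Htr3A-Cre lineage could alter how these interneurons mature and what input they receive, and acute AP5 would not undo that history. It would matter if the aim were to describe normal event frequency, amplitude or kinetics. Here, though, the software is being compared with human annotation of the same traces, and a real synaptic current is a valid target whatever the animal's developmental history. Incomplete recombination is immaterial for the same reason.

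The labelled cells are not a single type either, since tdTomato will mark other interneurons besides neurogliaform cells. An occasional misidentified cell would still supply GABA-A currents, so I see no benefit in confirming morphology. Inputs from different presynaptic cells may produce both fast and slow events, and the P16–21 age range may add some variation, but that diversity is useful for testing a detector. Series resistance is already monitored, and any filtering will be present equally for the annotator and the software.

Without tetrodotoxin, the events may include both action-potential-driven and miniature release, which affects their name but not their usefulness. Twelve cells from four animals is a reasonable supply of examples when no population comparison is intended.

I would conclude that these are spontaneous GABA-A receptor-mediated postsynaptic currents in the recorded cells, suitable for scoring detection on recordings of this kind. Go ahead with the annotation as planned.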